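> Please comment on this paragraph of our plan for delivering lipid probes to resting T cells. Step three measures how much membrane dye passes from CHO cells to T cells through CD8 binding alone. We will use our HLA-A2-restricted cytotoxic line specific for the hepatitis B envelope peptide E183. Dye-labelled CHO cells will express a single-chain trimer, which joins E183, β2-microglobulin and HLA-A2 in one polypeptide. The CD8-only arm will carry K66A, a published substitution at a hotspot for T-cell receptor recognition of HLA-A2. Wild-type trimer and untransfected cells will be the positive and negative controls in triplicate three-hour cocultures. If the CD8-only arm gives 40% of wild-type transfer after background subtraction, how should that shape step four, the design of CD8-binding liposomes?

I need to know what could move dye in the K66A arm besides CD8. Free dye, shed vesicles and ordinary adhesion could, but untransfected cells supply those too, so subtraction should largely remove them. Lower expression of the mutant could distort the percentage, though it would not explain transfer above background.

What is the mutant, physically? It is still HLA-A2 displaying E183, the very peptide these cells were selected to recognise, with one side chain shortened. I know position 66 matters to many A2-restricted receptors, but their footprints differ, and nothing here shows that this line depends on it completely. Tethering also loads essentially every molecule with cognate peptide. Cytotoxic cells can respond to a handful of good ligands, so a greatly weakened ligand at high density, with CD8 helping, might still trigger them over three hours.

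Would that move dye? Triggered T cells tighten their adhesion and pull membrane from their targets by trogocytosis, and any killing would release labelled fragments. Untransfected cells provoke none of this, so it all survives subtraction. The wild-type signal may also be saturated. A value of 40% therefore fits residual recognition perfectly well, and I think that is likelier than CD8 alone, whose binding is very weak, doing so much. The planned arms cannot tell these apart.

That matters because resting T cells of unrelated specificity would offer the liposomes no such help. I could check for degranulation, but a negative result would not exclude signalling sufficient for membrane capture. Removing the cognate peptide is cleaner. I would make the CD8-only arm a trimer carrying an irrelevant A2-binding peptide, and compare it at matched surface expression with the same trimer bearing D227K/T228A, which I know disrupts CD8 binding. The difference would estimate transfer that needs CD8 without antigen recognition.

So I would not let the 40% shape step four. I would rebuild step three around that pair, and base the liposomes on CD8-driven transfer only if the irrelevant trimer clearly outperforms its nonbinding partner.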